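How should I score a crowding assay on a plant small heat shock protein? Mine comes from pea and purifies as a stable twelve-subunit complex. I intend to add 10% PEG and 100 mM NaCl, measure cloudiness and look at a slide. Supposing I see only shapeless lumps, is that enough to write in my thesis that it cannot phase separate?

No, because you would have tested only the assembled complex. Synechocystis IM30, which builds barrels, gives irregular aggregates in exactly that mixture, but makes spherical droplets after disassembly. Your protein may behave differently, so borrow the IM30 conditions as a first attempt and verify them.

Put the protein in 3 M urea with no PEG or salt. Light scattering should show that the complex has come apart, and circular dichroism that the core is still folded. If either check fails, vary the urea and take the lowest level that passes both.

Keep that level in the finished sample, counting whatever arrives with the protein. Use 32 µM protein, 10% (w/v) PEG 8000, 100 mM NaCl and 20 mM HEPES, pH 7.6. Alongside it, run the protein in plain buffer, in urea alone, and in PEG and salt alone. Measure at 350 nm after five minutes, then use differential interference contrast at fifteen, since cloudiness can't separate lumps from droplets.

Test a mutant that can't assemble as well, without urea, and write your thesis sentence from those images.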